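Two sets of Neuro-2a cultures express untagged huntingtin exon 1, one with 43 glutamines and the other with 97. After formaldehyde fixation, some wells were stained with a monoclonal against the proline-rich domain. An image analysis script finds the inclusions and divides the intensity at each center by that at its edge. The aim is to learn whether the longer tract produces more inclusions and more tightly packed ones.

Consider what sets the ratio R = center/edge, after subtracting background. It reflects relative protein content, antibody entry and the availability of this clone's epitope. A low R could measure packing only if the other explanations were excluded.

If packing shuts out IgG generally, R must be low for every antibody. Hence a second clone with R near one in the same inclusion argues against exclusion and suggests that epitope availability varies between edge and center. Even clones against the same domain can disagree this way.

To obtain both ratios, check your clone's epitope and co-stain so that one antibody targets the mixed segment between the proline repeats and the other targets the pure repeats. Use different hosts, no retrieval and untransfected controls. Screen several clones at both 43 and 97 glutamines, because labeling can change with length. Take both profiles along one central line. If all ratios stay low, the cause is unresolved.

Detection depends on the clone too, so count N = N₁ + N₂ − N(both). Inclusions missed by both antibodies remain uncounted.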